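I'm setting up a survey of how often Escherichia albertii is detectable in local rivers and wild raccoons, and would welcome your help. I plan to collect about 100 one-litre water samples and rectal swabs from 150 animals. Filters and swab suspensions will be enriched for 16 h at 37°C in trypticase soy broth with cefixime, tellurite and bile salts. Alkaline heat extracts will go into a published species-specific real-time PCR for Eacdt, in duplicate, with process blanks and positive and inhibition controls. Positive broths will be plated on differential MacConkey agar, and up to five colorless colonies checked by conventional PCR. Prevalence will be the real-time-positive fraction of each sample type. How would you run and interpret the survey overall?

I first wonder what a PCR-positive broth without an isolate would mean. Cross-reaction is conceivable, since some E. coli carry related cdt genes. To inflate prevalence appreciably, though, such organisms would have to be common and match an assay designed to exclude them, which seems unlikely. Blanks would reveal contamination, although they would not test specificity.

Failure to isolate is much easier to explain. If E. albertii made up 1% of the colorless colonies, picking five would find it only about 5% of the time, while PCR would detect it readily. I would therefore expect some unconfirmed positives, especially at later Ct values, and requiring an isolate would undercount them. Sequencing a few amplicons would be a sufficient check.

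I also consider stressed cells failing to grow in selective broth. That could lose some weak positives, but it fits a question about how often the organism is detectable.

I would run the survey as planned, keeping samples cool, processing them promptly, setting the Ct cutoff beforehand and retesting discordant or inhibited reactions. I would report the real-time-positive fraction as detection prevalence, separately per litre of water and per raccoon, with isolation yield as a secondary result. I would count PCR-only positives and regard both prevalences as somewhat conservative estimates of true occurrence.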